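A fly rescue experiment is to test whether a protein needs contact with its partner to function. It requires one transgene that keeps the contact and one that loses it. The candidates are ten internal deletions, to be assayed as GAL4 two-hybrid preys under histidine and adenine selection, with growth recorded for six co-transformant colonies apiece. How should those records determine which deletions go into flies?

The choice depends on how often a deletion that still binds would give a blank record. Treat each independently picked colony as a trial that responds with probability p. One colony fails with probability 1 − p, so n colonies all fail with probability (1 − p)^n.

When p is near one, six colonies are ample. But binding does not guarantee a large p. For BEAF-32B with Pbro under this selection, p is about 0.05–0.10, and for the best Pbro fragment it is about 0.20. Setting n = 6 gives miss probabilities of roughly three quarters, one half and one quarter at those three values. If the present pair is similar, a supposed loss-of-contact transgene could easily retain the contact, and its rescue would falsely suggest that binding is dispensable.

To hold the miss probability to 5%, require (1 − p)^n ≤ 0.05, or n ≥ ln(0.05)/ln(1 − p). For p = 0.05, this gives 59. Distinguishing responders from background takes more than seeing one, which makes about 100 a sensible starting size. Each colony must have its own patch, because a pool supplies no count from which to estimate p.

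For a sample with no responders, the 95% upper limit solves (1 − p)^n = 0.05. Since ln(1 − p) is approximately −p for small p, the limit is about 3/n.

The procedure follows from these results.

1. Patch about 100 colonies of the undeleted pair and of each empty-vector control.
2. Compare responder counts by Fisher's exact test, sampling further if a modest excess is unresolved.
3. If a minority exceeds background, try first to estimate p for each deletion. Move 50–100 colonies from medium without tryptophan and leucine to X-α-Gal medium also without histidine and adenine, and count blue, growing patches. This estimate does not measure affinity.
4. Verify scarce positives by independent transformation and pull-down, and list zeros as "not detected" with their limits.

Choose a confirmed responder as the contact-retaining transgene. For its counterpart, choose a deletion that is expressed, stays blank across about 100 colonies and also fails in the pull-down.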